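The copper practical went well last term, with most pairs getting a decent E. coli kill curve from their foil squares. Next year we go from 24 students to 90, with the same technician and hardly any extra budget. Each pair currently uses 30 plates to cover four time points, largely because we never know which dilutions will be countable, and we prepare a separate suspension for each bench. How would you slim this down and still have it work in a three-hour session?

Switch to spot plating, which puts every dilution on one plate and removes the guesswork. With one plate per time point and two for a non-copper control at the start and end, each pair needs six. That is 270 plates for 45 pairs, compared with 360 now, so pour about 300.

Have students dilute 20 µL into 180 µL in a 96-well plate or microtubes, changing tips at each step. They then place duplicate 10 µL spots, from undiluted to 10^-5, in six sectors over a printed template, and later count spots with 3 to 30 colonies. Spotting from most dilute upwards needs only one tip.

Prepare one suspension that morning, using last term's medium and density, and aliquot it for the benches. Grow it the same way too, since broth-grown cells can be harder to kill than agar-grown ones. Keep the foil preparation and time points that worked. Allow 30 minutes for briefing and practice with dye, up to 90 for exposure, plating as samples come off, and 60 for finishing and clearing up.

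Dry the plates well beforehand and let spots soak in before moving them, or they will run together. Incubate overnight at 30 °C to keep colonies small, and have the technician rehearse once. If late spots have too few colonies, try a tenfold denser suspension, which on foil kept wet can raise counts without much changing the log reduction. This varies between labs, so check both densities side by side.

If pipettes are short, use groups of four, with each pair taking two time points. That halves the plates again, and pooling class data covers any failures.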